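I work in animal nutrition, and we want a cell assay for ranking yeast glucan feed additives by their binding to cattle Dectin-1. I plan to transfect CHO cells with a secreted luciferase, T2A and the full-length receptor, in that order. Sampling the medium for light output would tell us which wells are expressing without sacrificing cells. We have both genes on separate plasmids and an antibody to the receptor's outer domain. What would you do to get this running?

I would move Dectin-1 to the front. It is a type II membrane protein, with its N-terminus in the cytosol and its binding domain outside. Putting it last keeps that domain free of the 2A remnant, but a type II protein following a secreted one can lose nearly all surface expression while secretion carries on. You could have bright medium and conclude that none of your additives bind.

This advice extrapolates from limited evidence on an immune ligand and a cytokine, and the cause is unsettled. The plan below tests it in your system.

1. Put full-length Dectin-1 immediately after the Kozak sequence. Keep its signal anchor, do not add a signal peptide, and take off the stop codon.
2. Add T2A in frame. About twenty residues will remain on the receptor's outer end, which you should accept for now.
3. Finish with the luciferase, including its own signal peptide and the only stop codon.
4. Make your original design as well. Transfect both designs and a mixture of your separate plasmids into replicate wells, using the same total mass of DNA. Include empty vector to define background.
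5. After roughly 48 hours, stain intact cells and count receptor-positive cells by flow cytometry. Do not permeabilize them, since internal receptor cannot bind your particles. Measure luciferase in medium from the same wells, and reject any arrangement that loses either signal.
6. Test binding with a labeled reference glucan. The separate plasmids provide a receptor with a native end, so they show whether the linked version sacrifices function.
7. If staining is good but binding is weak, immunoblot for an uncleaved receptor-luciferase fusion. The remnant itself could also interfere. If binding is too weak to rank samples, use the separate plasmids.

Only after these checks should you use light output as a routine sign that a well is ready.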